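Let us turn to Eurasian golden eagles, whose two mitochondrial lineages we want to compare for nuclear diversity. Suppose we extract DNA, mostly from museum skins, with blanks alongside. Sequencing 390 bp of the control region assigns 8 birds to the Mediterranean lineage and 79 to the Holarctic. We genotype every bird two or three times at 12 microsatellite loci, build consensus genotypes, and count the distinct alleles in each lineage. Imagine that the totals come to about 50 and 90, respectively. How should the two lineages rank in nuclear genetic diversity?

Let's follow an allele from the wild population to our tally. First it has to be in a bird we sampled. At each locus, eight Mediterranean birds give us at most 16 gene copies, while 79 Holarctic birds give us 158. An allele at 5% frequency gets left behind about 44% of the time in the first sample and almost never in the second.

Next it has to survive in a skin, come through extraction and amplify. Fragmentation can make it drop out, PCR slippage can turn it into a false allele, and contamination can add a stranger. Our blanks and consensus genotypes should keep these errors to a few alleles, far short of a gap of 40. The allele is then filed under its bird's maternal lineage, which 390 bp should identify adequately, although nuclear alleles can pass between lineages wherever they interbreed.

Finally we count it once, however common it is, so its frequency is discarded and every rare allele caught by the larger sample earns full credit. Could that explain the whole gap? We have about 4.2 alleles per locus against 7.5. Under a simple neutral model, the count grows roughly with the logarithm of sample size, and a population showing 7.5 alleles in 158 copies would show roughly four in 16. That is about 50 across 12 loci, just what the Mediterranean birds gave us.

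So we cannot rank the lineages from these totals, which are quite compatible with similar diversity. We should rarefy both to 16 gene copies per locus, or fewer where genotypes are missing, and compare allelic richness alongside unbiased expected heterozygosity. Repeatedly drawing eight Holarctic birds will show whether 50 is unusual. We should expect most or all of the apparent Holarctic advantage to disappear, and the order could even reverse.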